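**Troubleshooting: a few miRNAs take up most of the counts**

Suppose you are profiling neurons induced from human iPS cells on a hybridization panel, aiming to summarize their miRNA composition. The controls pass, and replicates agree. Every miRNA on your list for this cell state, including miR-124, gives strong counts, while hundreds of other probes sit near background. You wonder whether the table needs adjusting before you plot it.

Use the counts you have and proceed with the normal analysis. A cell type expresses only some of the miRNAs on a broad panel, so many quiet probes and a few large counts are no sign of a fault.

Adjustment is needed when a miRNA that the cells should contain is absent from the panel or reads near background, yet qPCR finds it abundant in the same RNA. This is known for miR-124 on the nCounter human miRNA v1 kit, in one iPS line during early Neurogenin induction. The total then lacks a large component, which inflates the other shares and can put the wrong miRNA first.

In your samples, miR-124 and all the other expected miRNAs already count strongly. They are in the total, so there is no gap to fill. Replacing their counts with values converted from qPCR would only bring in extra assumptions about how the assays respond.

Normalize to the positive controls, divide each count by its sample's total, and plot the results as shares of the miRNA measured by the panel.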